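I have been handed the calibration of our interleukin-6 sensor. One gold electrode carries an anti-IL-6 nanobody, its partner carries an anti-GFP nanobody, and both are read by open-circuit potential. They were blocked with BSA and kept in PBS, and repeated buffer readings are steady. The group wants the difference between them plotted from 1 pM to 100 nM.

Before subtracting, I need to know what that partner does when it meets protein. Buffer readings cannot tell me. Even after BSA, proteins that wash off can leave its potential higher, inflating a downward binding response or masking an upward one. I only expect around ten millivolts of real signal.

I'll challenge spare controls with the whole IL-6 range and analyte-free matrix. If they stay flat, I can proceed. Otherwise, the essential change is to keep every electrode, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS.

Next morning I'll rinse with PBS, allow 15 minutes in blank sample buffer at room temperature, then rinse and take baselines in 0.001× PBS. Each standard gets 15 minutes at physiological salt and an identical rinse and reading.

Plotted separately, controls should now stay within blank scatter, while sensors respond to IL-6 and ignore unrelated proteins. My threshold will sit three standard deviations past the protein-exposed control mean, toward binding. The recipe has narrow support and no established mechanism, so those plots decide whether I keep it.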